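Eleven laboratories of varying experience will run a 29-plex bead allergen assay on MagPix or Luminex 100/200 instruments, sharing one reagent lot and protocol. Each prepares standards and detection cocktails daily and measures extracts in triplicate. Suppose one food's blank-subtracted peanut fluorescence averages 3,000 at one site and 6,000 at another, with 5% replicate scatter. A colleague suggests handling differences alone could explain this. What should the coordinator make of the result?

At first sight, the second site has found about twice as much peanut. The gap is far larger than the 5% replicate scatter, and both laboratories used the same reagent lot and protocol.

However, triplicates measure only agreement within a run. They share the same detection cocktail, incubation times, temperature, washing and reader, so any error in these moves all three wells together. For the colleague to be right, such shared factors would have to produce a twofold change in signal, and that is quite realistic. Cocktails are made afresh each day by operators of varying experience, and differences in dilution, shaking and incubation all affect how much phycoerythrin ends up on each bead. A few shifts of 20–30% in the same direction would compound to roughly twofold. MagPix and Luminex 100/200 instruments also use different optics and need not give the same intensity for the same beads. Blank subtraction removes an additive background but leaves these multiplicative effects intact.

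The coordinator should therefore compare each site's food signal with the peanut standards on the same plate. If the standards are also about twice as bright at the second site, the interpolated concentrations will agree, and the gap is simply a difference in assay response. If the calculated concentrations still differ, the next things to examine are extraction, sample dilution, uneven distribution of peanut in the food and preparation of the standards. A common, ready-made control extract would help to separate these causes.

The colleague's point holds: handling alone could explain the result, although these numbers do not prove that it did. The values of 3,000 and 6,000 are not evidence of a twofold difference in peanut content, and the sites should be compared using concentrations from their own standard curves.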